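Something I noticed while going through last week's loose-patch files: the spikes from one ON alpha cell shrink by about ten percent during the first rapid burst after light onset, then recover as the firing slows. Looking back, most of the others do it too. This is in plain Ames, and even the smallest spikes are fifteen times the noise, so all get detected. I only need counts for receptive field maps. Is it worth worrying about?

No. A ten percent drop during a fast burst is normal, and with the smallest spikes at fifteen times the noise, your counts and receptive field maps are unaffected.

At high firing rates, some sodium channels are still inactivated when the next spike starts, so it rises a little more slowly. A loose-patch electrode is sensitive to that rate of rise and records a smaller spike. ON alpha cells fire very rapidly at light onset, so seeing this in most of them, with recovery as firing slows, is just what you would expect.

There is no need to correct last week's files or change the Ames or the stimulus. Keep your current detection threshold and go ahead with the maps.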